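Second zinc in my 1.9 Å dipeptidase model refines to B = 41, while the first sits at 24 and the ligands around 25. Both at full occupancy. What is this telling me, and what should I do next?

Most likely the second site is only partly occupied. A fully bound metal usually has a B-factor close to those of its ligands, as your first zinc does, and refinement inflates B to compensate for electrons that aren't there. This is common in dinuclear enzymes, where one site often binds more weakly.

Reset that zinc's B to 25, start its occupancy at 0.7, and refine both. They are correlated at 1.9 Å, so repeat from 0.5 and 0.9 to check convergence. Then calculate an anomalous difference map from data with Friedel pairs kept separate, and compare the two sites:

- Partial zinc should give an occupancy of perhaps 0.6 to 0.8, a proportionately smaller anomalous peak, and distances to nitrogen and oxygen of about 2.0 to 2.1 Å. Split side chains would support this.
- A lighter metal or a mixture should give a disproportionately weak anomalous peak near 1 Å wavelength. Manganese favours six ligands at about 2.15 to 2.2 Å, while magnesium favours six oxygens near 2.07 Å and gives almost no signal. Check what was in your buffers, though metal can also carry over from the expression host.
- A mobile or split zinc should stay near full occupancy with elongated density. Try anisotropic B-factors for the metals alone.

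Loosen the metal restraints before trusting those distances, and run the result through CheckMyMetal. If the dose was high, also compare early and late images, since radiation damage can deplete a site.

If B settles near 25 to 30 with a flat difference map, and the distances and anomalous peak both fit zinc, keep the partial zinc and report its occupancy. The flat map alone is not enough, because a full manganese refines well as about 0.8 of a zinc. If the identity remains doubtful, record an X-ray fluorescence spectrum and collect on either side of the zinc edge, at about 1.27 and 1.30 Å, where a zinc peak will largely vanish at the longer wavelength. Should you need a full site, soak with 0.5 to 1 mM ZnCl2 and keep it in the cryoprotectant, since citrate, low pH or a metal-free cryo soak can strip a weak site.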